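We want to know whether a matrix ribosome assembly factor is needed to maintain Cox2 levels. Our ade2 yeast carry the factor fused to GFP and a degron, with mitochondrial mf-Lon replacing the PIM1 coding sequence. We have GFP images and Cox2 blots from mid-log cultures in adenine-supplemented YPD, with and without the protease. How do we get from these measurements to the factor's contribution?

Start with what generates the signal. Let C be background-corrected GFP without protease and d the fraction removed. With protease, the signal is approximately F = C(1 − d), so d = 1 − F/C.

Cox2 can report on the factor's absence only if d is substantial. In ade2 yeast, however, d stays near zero until adenine becomes scarce and growth slows, even under constitutive protease expression. Your mid-log samples should therefore give F ≈ C, and unchanged Cox2 would reveal nothing about the factor.

It follows that you must first raise d. Grow cells in synthetic medium containing 50 mg/L adenine to OD600 1.2–1.5 and save a sample. Wash, then resuspend at about OD600 3 with 1% glucose and 0–2 mg/L adenine. Harvest at about four hours. That timing comes mainly from reporters, so follow your factor hourly.

Because undegraded mitochondrial GFP brightens during this shift, C must come from the same time point as F. Verify that the loss requires the degron.

Finally, divide Cox2 in the depleted strain by Cox2 in an identically shifted protease-only strain, since the protease itself can alter Cox2.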